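When a blocker alters two processes, we tend to charge the whole outcome to the one on its label. Consider the small amyloid clusters that make membranes leak. An inhibitor of their formation on fibrils can also disarm clusters that arose independently. The leakage disappears, and the fibril route is held responsible for clusters it never made.

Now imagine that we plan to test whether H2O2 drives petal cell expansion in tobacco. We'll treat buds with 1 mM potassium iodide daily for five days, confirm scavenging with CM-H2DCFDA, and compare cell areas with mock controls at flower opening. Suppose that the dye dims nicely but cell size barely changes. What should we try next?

Notice that we're again judging one process by a reagent's total effect. A second process can enlarge that total, as with amyloid, but it can also cancel it. Iodide is our inhibitor, peroxide our fibril route, and superoxide the population we've forgotten. If superoxide rose and encouraged expansion, we might dismiss a real role for peroxide, and a stronger dose wouldn't resolve the matter.

Why suspect a rise? Because in mature Arabidopsis petals, repeated iodide can increase the superoxide signal even as peroxide drops. Here the analogy ends, for we don't know the mechanism. Labs also get differing results, and roots can go the opposite way, so tobacco needs its own test.

Keep the dose and schedule, and split each group's tissue between the peroxide dye and 40 µM dihydroethidium for 30 minutes. Be ready for brighter treated petals, and set the dihydroethidium gain on them. If they are brighter, report both changes. You could then try an untested follow-up: titrate in the superoxide scavenger n-propyl gallate until dihydroethidium just matches mock, without overshooting, and measure the cells again.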